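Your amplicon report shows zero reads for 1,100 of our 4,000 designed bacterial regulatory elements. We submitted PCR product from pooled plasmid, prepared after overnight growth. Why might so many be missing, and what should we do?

The likeliest explanations are a cloning bottleneck or loss during overnight growth, although the counts alone can't establish which. Missing 27.5% is too much for sampling if the pool is reasonably even and you have 100 or more mapped reads per design.

1. There may have been too few transformants. About 5,000 independent clones would leave this many missing by chance alone, with losses largely unrelated to sequence. Check your colony counts, and rebuild by electroporation, aiming for at least 400,000.

2. Growth may have selected against some elements. Suspect this if the missing ones are predicted to drive strong expression. Try a low-copy vector, grow on plates at 30°C, and prep directly from scraped colonies. Very strong promoters may prevent colonies from forming at all, so compare yield with a low-activity control library built alongside. More transformants won't recover lethal designs, and weaker translation may not either, since transcription or the RNA itself can be harmful. Repressing transcription or using a single-copy vector may help, but check that the missing designs return.

3. Synthesis, assembly or PCR may have been biased. Compare missing and recovered designs for length, GC content, hairpins, subpool and internal sites for your cloning enzyme. Redesign affected elements, and amplify with a high-fidelity polymerase for about 10 to 15 cycles, pooling several reactions.

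4. The sequencing or analysis may have missed them. Many designs with only one or two reads would argue for more depth. Searching the raw reads for 20 missing designs will reveal whether length filters, failed read merging or ambiguous mapping discarded them.

Start with the colony counts, design comparison and raw read search, since these need no bench work. If they don't settle it, send us low-cycle amplicons from the original oligo pool, the assembly reaction (using vector primers) and the same plasmid prep. Absence from the oligos points to synthesis or amplification, loss at assembly points to cloning, and loss only in the plasmid points to transformation or growth. If they reappear in the plasmid, the first PCR was responsible.

The 2,900 recovered elements are usable where counts are adequate, but may underrepresent strong ones, so treat their highest activity as a lower bound on the library's maximum. You can reorder the rest as a subpool, including about 50 recovered elements to link the experiments. If selection caused the loss, address that first or they will probably drop out again.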